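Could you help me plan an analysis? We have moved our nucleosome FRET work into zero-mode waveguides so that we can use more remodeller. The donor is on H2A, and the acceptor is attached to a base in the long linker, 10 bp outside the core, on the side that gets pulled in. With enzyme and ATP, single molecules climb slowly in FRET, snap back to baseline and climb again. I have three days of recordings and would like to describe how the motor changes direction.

Your acceptor has to enter the tightly wrapped core. It may obstruct sliding there and let the DNA slip back, so each cycle could be a failed attempt. Abrupt, repeated returns to baseline fit that reading.

Start with a native sliding gel. Remodel your exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. Compare product positions and the fraction shifted, which is product intensity divided by total nucleosome intensity.

Then record four conditions in the waveguides: nucleosomes alone, enzyme only, enzyme with a non-hydrolysable analogue, and enzyme with ATP. Binding alone can give about half the rise and equally frequent resets. Compare peaks and reset frequencies within one octamer labelling class, excluding blinking and bleaching, and credit hydrolysis only with the excess.

If your construct slides poorly, report inward movement with possibly dye-induced resets, and measure productive steps with an exit dye. If it slides normally and resets need ATP, reversal remains reasonable. Evidence for obstruction is narrow and labs disagree, so let your own gel guide you.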